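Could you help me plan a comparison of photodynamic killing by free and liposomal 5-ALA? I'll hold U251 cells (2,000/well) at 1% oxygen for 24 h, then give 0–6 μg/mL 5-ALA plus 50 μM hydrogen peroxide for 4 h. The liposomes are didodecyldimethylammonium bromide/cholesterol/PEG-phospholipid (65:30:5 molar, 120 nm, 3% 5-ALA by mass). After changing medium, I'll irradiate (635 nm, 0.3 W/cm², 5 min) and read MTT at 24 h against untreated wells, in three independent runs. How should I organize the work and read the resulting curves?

Let's first work out how much carrier comes with the drug. At 3% loading, 6 μg/mL 5-ALA brings about 194 μg/mL lipid. Didodecyldimethylammonium bromide makes up roughly half of that mass, so we have around 100 μg/mL, or over 200 μM, of a membrane-disrupting cationic surfactant. Such compounds commonly damage cells at a few to tens of micromolar. Cholesterol and PEG will soften the effect, but we would need roughly tenfold protection or more to dismiss it, especially with only 2,000 cells exposed for four hours. Because lipid rises with drug, its toxicity will look like a 5-ALA dose response.

Now let's size the intended effect. Our top dose is only about 46 μM 5-ALA, whereas strong protoporphyrin IX accumulation usually takes hundreds of micromolar. Low oxygen further limits porphyrin production and singlet oxygen generation, so free drug will probably do little.

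We also have peroxide and 90 J/cm² of light, neither of which untreated wells receive. Either could lower the baseline, so we need zero-drug wells with peroxide, with and without irradiation.

As planned, we will probably see a much steeper liposomal curve that largely reflects carrier toxicity. We should first titrate lipid-matched empty liposomes in the dark under the same hypoxia and peroxide. Then we run free 5-ALA, loaded liposomes, empty liposomes, and empty liposomes plus free drug on paired light and dark plates, keeping oxygen controlled during irradiation. At each dose, we read photodynamic killing from the irradiated MTT signal divided by its matching dark signal. Encapsulation helps only if loaded liposomes lower that ratio more than the comparison groups do, at doses where dark viability stays above roughly 80%, ideally with increased porphyrin fluorescence. If no such window exists, we need higher loading or a gentler lipid.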